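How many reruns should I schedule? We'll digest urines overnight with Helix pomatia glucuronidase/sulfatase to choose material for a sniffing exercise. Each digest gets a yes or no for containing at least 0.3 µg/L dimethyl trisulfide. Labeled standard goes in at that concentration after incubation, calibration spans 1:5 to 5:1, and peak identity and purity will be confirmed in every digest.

Coelution could give a false yes, but your purity check already addresses that.

What catches the eye is a spike typical of untreated material being used after treatment. Digestion can generate far more of a compound than its structure suggests, and this one rises about 16-fold in urine, for unknown reasons. Many of your ratios may therefore exceed 5:1.

That forces a rerun with more standard when you need the actual concentration. You only need to know which side of 0.3 µg/L it falls on, and your standard sits exactly there. A digest above the curve is a clear yes, while borderline ones fall in the middle of your calibration. Keep the spike, and schedule one run per digest.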